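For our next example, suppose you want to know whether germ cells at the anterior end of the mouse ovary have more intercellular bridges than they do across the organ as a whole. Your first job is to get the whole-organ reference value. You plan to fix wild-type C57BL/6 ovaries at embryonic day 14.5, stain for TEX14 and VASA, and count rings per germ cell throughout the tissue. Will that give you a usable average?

Think back to when a TEX14 count gets us into trouble. At day 12.5, TEX14 labels only about half of the rings that carry the cell-division protein RacGAP. By day 14.5 it labels about 90%. Compare those ages and you get a rise in TEX14 rings per germ cell that RacGAP does not show. Nobody has settled whether the RacGAP-only rings are young bridges or short-lived midbodies, so for that comparison we would report both counts.

Now look at what goes into our average. Every ovary is wild type, and every one is from day 14.5. TEX14 already picks up roughly nine rings in ten. Whatever the remaining rings turn out to be, they would barely move the number, and there is no earlier sample in this calculation to create a rise.

So go ahead with the stain as planned. Count the TEX14 rings lying between VASA-positive cells, divide by the number of germ cells in the same sections, and use that as your whole-organ value.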